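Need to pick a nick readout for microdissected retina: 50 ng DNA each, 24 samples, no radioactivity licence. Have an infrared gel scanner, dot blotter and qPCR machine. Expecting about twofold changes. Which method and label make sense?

I'd use nick translation with E. coli DNA polymerase I and a near-infrared dUTP, read on agarose. The gel separates labeled DNA from free nucleotide and lets you correct for loading. Choose CF680R-dUTP, read in the 700 channel, as its brightness suits inputs below 100 ng. It needs cleanup before loading, because fluorescent impurities in the stock can run with genomic DNA and shrink your twofold difference.

As a starting point, label 15 ng in 10 µl with 1 unit of polymerase, 1 µM labeled dUTP and 10 µM each of dATP, dCTP and dGTP for 30 minutes at 16°C. That allows duplicates and a spare. Avoid nick translation kit mixes, which contain DNase I. Stop with EDTA, bring to 20 µl and pass every reaction, including blanks, through a P30 gel-filtration spin column. Run on 0.8% agarose with Orange G loading dye, since blue dyes fluoresce in the infrared. Scan first, then stain with SYBR Gold and normalize using a blue-light or UV imager.

Pilot on spare retina, including a no-polymerase blank and a nicking enzyme series, to confirm that you can resolve twofold at this input. Check that the column clears the blank and recovers enough DNA. Extract gently and identically, because handling nicks will set your baseline.

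If the signal is too weak, use biotin-dUTP, remove free nucleotide, dot onto charged nylon and detect with infrared streptavidin. Long-amplicon qPCR is better if you want mitochondrial damage specifically, although it also counts other polymerase-blocking lesions.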